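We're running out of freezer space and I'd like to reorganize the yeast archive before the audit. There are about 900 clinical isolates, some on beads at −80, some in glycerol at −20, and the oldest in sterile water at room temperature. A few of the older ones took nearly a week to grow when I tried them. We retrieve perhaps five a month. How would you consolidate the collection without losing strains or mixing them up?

I'd consolidate at −80 in gridded boxes, with duplicates in a separate freezer. At five retrievals a month, one working vial each is plenty and fills about ten 100-place boxes.

- Inventory first, and move existing bead vials on dry ice without reculturing.
- Rescue slow growers and −20 stocks next, as they're most vulnerable, then the remaining water stocks. Use Sabouraud agar at 30°C, allowing two weeks. For failures, try the sediment in YPD broth.
- Check purity on chromogenic agar, confirm identity by MALDI-TOF, and freeze a heavy sweep on beads or in 15 to 20% glycerol.
- Handle one isolate at a time, using barcoded cryolabels and second-person checks.

Keep originals until replacements regrow, and retain the water stocks as freezer-free backup. For the audit, a documented plan with an accurate inventory beats a rushed transfer.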